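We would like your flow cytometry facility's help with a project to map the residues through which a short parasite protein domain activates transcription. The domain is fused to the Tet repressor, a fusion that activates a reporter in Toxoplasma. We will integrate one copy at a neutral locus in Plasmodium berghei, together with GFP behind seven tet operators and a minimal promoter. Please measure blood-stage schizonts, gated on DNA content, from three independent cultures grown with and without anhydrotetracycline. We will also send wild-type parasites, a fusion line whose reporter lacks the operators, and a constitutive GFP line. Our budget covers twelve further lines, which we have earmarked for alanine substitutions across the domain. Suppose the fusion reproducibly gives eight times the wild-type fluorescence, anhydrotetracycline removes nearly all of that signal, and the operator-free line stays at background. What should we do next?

An eightfold signal across independent cultures is unlikely to be noise, and gating on DNA content limits the risk of comparing different stages. The operator-free line argues against read-through from the locus or appreciable activity of the minimal promoter alone. Anhydrotetracycline could in principle lower fluorescence by harming the parasites, but that would not explain the need for operators, and the constitutive GFP line can reveal such an effect. Expression evidently depends on the fusion protein binding upstream of the reporter.

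Which part of the bound protein is responsible? Adding the drug and deleting the operators both remove the whole fusion from the DNA, so neither separates the parasite domain from the repressor carrying it. The repressor alone is usually inert as an activator in animal cells, and the fusion works in Toxoplasma, but neither fact settles its behaviour at this Plasmodium promoter. Repressor dimers occupying seven operators might displace a nucleosome or otherwise expose a weak start site. Because the eightfold figure is measured against autofluorescence, it could represent quite modest transcription, within reach of such an effect.

If that were happening, the alanine lines would mostly remain bright, inviting the conclusion that activation is spread redundantly across the domain. Any substitution that destabilised the fusion would dim the reporter and look like a critical residue. The entire budget could thus produce a plausible map of an activity that the domain does not supply. Even a partial contribution from the repressor would change the baseline against which every mutant is judged.

Genuine activation by the domain remains the likelier explanation, but one line is a small price for protecting eleven. The next step should be a line expressing the repressor without the domain, with the same locus and reporter, measured with and without drug and checked for comparable nuclear protein. If it stays near background, the remaining eleven lines can go to the scan, grouping adjacent residues as needed. If it approaches the fusion, the scan should not proceed.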